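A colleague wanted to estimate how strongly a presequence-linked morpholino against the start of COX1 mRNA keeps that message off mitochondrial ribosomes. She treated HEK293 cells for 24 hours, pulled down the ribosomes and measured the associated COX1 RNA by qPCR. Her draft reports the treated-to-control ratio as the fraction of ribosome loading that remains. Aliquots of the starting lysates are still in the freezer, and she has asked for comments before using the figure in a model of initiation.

A pulldown signal arises from two quantities multiplied together: how much transcript exists and what fraction is bound. The draft treats the first as constant. Yet this morpholino, without cleaving anything, can sharply and rapidly reduce COX1 mRNA in human cells.

She should assay the saved lysates and calculate:

Loading fold change = bound RNA fold change ÷ input RNA fold change.

If both fell equally, loading per remaining transcript would be unchanged. She should also repeat the harvest after a few hours, confirm the block by labeling new proteins under emetine, and include a morpholino binding about 200 nucleotides in, which should leave both synthesis and abundance intact.

She cannot borrow an input value from isolated mitochondria, where the loss does not occur, or from another transcript, since each responds in its own way. Nor can an antibiotic supply it. Although impaired translation is the suspected cause, labs disagree, without a known explanation, on whether ribosome inhibitors decrease, increase or preserve COX1 mRNA. Depletion may not occur everywhere, so her own inputs must decide.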